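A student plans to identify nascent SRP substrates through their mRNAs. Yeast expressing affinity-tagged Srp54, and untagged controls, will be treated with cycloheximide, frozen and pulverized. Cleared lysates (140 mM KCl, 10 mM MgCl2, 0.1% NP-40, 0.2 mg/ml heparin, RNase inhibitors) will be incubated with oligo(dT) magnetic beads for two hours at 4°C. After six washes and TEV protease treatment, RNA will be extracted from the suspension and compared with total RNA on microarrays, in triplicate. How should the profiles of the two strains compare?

Oligo(dT) beads capture RNA by pairing with poly(A) tails, which can happen at this salt concentration. They do not recognize the tag on Srp54, so they will collect polyadenylated mRNA from both lysates, whether or not SRP is attached. TEV treatment adds no selection, because RNA is extracted from the whole suspension, including everything still on the beads.

Incidental sticking of mRNA to SRP or beads could create false candidates in a true SRP purification. Here it is negligible beside the direct capture of mRNA that these beads are designed for. Differences from total RNA will mainly reflect poly(A) tail length, accessibility and recovery in the cleared lysate, all of which the strains share.

To identify substrates, the student needs beads that bind the tag, such as IgG beads for a TAP tag, and should extract RNA from the separated TEV eluate. As written, the two strains should give essentially the same poly(A) RNA profile, with no tag-dependent enrichment of secretory or membrane protein mRNAs.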